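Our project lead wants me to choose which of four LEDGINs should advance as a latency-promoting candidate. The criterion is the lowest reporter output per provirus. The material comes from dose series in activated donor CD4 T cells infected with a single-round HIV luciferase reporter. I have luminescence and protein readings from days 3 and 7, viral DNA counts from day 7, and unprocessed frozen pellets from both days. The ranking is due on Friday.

My ranking depends on the denominator, and the day 7 counts could spoil it. Expressing cells appear to be outgrown, so vehicle cultures shed proviruses while silenced cultures hold on to them. Dividing early light by late DNA could therefore credit a compound with silencing when it really blocked integration. Using day 7 for both would describe only the survivors.

I need those early pellets. I will run nested Alu-LTR qPCR, normalized to a single-copy gene, to get I(d,t), the integrated copies per cell at dose d and day t. With L as protein-normalized day 3 luciferase, relative expression per provirus is [L(d)/L(0)] / [I(d,3)/I(0,3)]. I will rank on that at comparable inhibition of integration.

Next I will assay the later pellets and calculate R(d) = I(d,7)/I(d,3). If R(d)/R(0) increases with dose, I will report persistence separately.

Retargeting could change Alu-LTR detection, so close rankings will stay provisional. The selection explanation also rests on few donors, and day 3 may already be affected. I will confirm the winner with neighboring harvest days and a raltegravir series at matched IC50 multiples.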